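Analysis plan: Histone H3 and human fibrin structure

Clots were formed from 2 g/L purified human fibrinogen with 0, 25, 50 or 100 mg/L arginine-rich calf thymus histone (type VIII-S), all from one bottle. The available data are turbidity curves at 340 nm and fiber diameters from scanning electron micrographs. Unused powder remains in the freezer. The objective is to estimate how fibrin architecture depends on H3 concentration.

Exposure will be reported as mg/L of mixed core histones, with the lot number, because this fraction is expected to contain predominantly H4 and H2 variants and only minor H3. Conclusions about H3 will require new clots made with recombinant H3.

Since that expectation has limited support, the remaining powder will undergo tryptic LC-MS/MS, with variants grouped by family and shared peptides counted once. Quantitative immunoblots against purified standards will check for undercounted H3. Neither turbidity nor fiber diameter will count as evidence of identity, as both respond inconsistently to this fraction.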